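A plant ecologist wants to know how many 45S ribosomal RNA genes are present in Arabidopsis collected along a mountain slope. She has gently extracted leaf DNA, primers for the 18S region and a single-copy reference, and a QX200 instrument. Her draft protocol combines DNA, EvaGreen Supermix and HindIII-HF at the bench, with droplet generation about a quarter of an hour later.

First verify on a gel that this enzyme cuts in this supermix at the intended temperature. HindIII-HF can leave genomic DNA largely intact during bench setup, yet cut at 37 °C.

The need follows from how counts arise. Molecules enter droplets randomly, so the negative fraction is exp(−cv), where c is the concentration of target-bearing molecules and v is droplet volume. Hence c = −ln(negative fraction)/v. Ribosomal genes lie in tandem, and a fragment carrying ten contributes just one molecule. The target-to-reference ratio therefore measures gene number only if the repeats are separated before partitioning.

1. Confirm that the enzyme cuts between successive targets and within neither amplicon.
2. Assemble 22 µL tests containing 1× supermix, 5.5 U of enzyme and about 140 ng of leaf DNA.
3. Hold one at room temperature and one at 37 °C for 15 minutes. Prepare an uncut control and a control digested in the enzyme's own buffer.
4. Run all four on agarose, looking for the high-molecular-weight band to become a smear.
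5. Use the condition resembling the digested control before generating droplets. Expect to need 37 °C. If neither matches, change enzymes or digest separately and dilute into the mix.
6. Check that warming does not raise blank positives. Confirm the copy number against predigested DNA, since a smear cannot show that every repeat was freed.

The evidence for this temperature effect is narrow, and neither its mechanism nor the size of the resulting bias is established. Other mixes need their own check.

If she includes dilute plasmid standards, she should use them within four days or remeasure the stock fluorometrically and dilute afresh, because digestion will not repair storage losses. Any later trace detection also requires about 60 background-DNA blanks per supermix lot. For n blanks sorted in ascending order, the limit of blank lies at rank 0.95n + 0.5. Adding 1.65 times the pooled standard deviation of low-concentration replicates approximates the detection limit.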